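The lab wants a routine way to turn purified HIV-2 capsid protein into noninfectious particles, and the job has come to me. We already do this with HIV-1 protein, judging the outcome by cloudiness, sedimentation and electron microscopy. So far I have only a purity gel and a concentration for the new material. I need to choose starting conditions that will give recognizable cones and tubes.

My instinct is to reuse NaCl, IP6 and pH 6, then add salt until something happens. That would probably waste protein, because wild-type HIV-2 capsid resists assembly in chloride all the way to 3 M. The identity of the anion is my main decision, and molar glutamate should get things moving within minutes.

My default will be 1 M potassium glutamate with 1 mM IP6, buffered by 50 mM potassium HEPES. Protein goes in at the end, to 200 µM, followed by an hour at 37 °C, or several if it is sluggish.

My second decision is pH, which I will hold at 7.0. Acidifying is tempting because it speeds things up, but it would trade my cones for little spheres. If cones are scarce, I can push protein toward 500 µM. If we want tubes, I can try pH 8.

The evidence is thin and other groups' findings vary. Before making this routine, I will compare the two salts myself at 350 nm and score at least 50 particles across each grid that shows assembly.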